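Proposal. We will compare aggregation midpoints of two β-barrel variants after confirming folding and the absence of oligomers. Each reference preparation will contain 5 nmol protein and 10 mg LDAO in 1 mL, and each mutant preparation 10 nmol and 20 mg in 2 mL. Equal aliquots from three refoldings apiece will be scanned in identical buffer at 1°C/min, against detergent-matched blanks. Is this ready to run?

Review. I paused at the doubling of both ingredients, since preserving a proportion does not always preserve behaviour. Doubling the concentrations of barrel and LDAO can raise the midpoint, apparently because the detergent helps more than the protein hurts. That would flatter the mutant.

For this to happen, though, there must be more material per millilitre, and here the volume doubles too. Both recipes work out to 5 µM protein in 1% LDAO. A molecule in either cuvette has the same density of micelles and other barrels around it, whatever the size of the batch. With the heating rate also shared, a reproducible difference in midpoint can be attributed to the variants. Please go ahead as written.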